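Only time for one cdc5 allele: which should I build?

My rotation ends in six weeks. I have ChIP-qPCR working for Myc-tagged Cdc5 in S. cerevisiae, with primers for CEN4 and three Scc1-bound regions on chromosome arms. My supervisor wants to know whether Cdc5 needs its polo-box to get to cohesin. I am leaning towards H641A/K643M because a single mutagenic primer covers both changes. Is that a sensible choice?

Build W517F/V518A/L530A instead. It disrupts the cleft in which the partner's peptide sits and takes recruitment to cohesin almost to background. Your double mutant hits only the phosphate pincer. Despite binding phosphopeptides poorly in vitro, it would probably leave around half to two-thirds of your signal, making a nearly absolute requirement look partial. Why it holds on in cells has not been established.

The triple mutant cannot keep yeast growing, so express it from the CDC5 promoter in a strain with a repressible wild-type copy. Block the cells in G1, turn that copy off for about 30 minutes, and release into a G2/M arrest with it still off.

Rely on your three arm regions, because centromeres carry little Cdc5 relative to cohesin. Using ChIP/input, the fraction retained is (mutant − untagged)/(wild type − untagged). Run a western blot to check that the tagged proteins are equally abundant.

Cleft changes might affect folding, so a claim about phosphorylation needs support from Scc1. Your successor could change serines 183, 194, 195, 219 and 220 together to alanine, then check that Cdc5 leaves while cohesin stays.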